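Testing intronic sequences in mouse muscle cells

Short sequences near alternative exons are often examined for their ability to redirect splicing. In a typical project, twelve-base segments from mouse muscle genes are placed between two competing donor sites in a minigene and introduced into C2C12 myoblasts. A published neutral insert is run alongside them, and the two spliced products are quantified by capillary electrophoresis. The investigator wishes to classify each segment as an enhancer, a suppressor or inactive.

Every classification depends on the baseline, and one insert cannot establish it. A sequence called neutral may have been checked only for exonic signals. Intronic motifs are so short and numerous that it can easily contain one, and in this position they usually suppress the intron-proximal site. Against such a reference, real suppressors appear inactive and inert segments appear to enhance. Proceed as follows.

1. Screen every control, with its cloning junctions, for exonic enhancers, exonic silencers and conserved intronic elements. Include the published insert, and search all members of each motif family.
2. If no catalog is available, use mammalian alignments to count five- to seven-base words in the 400 intronic bases on each side of internal exons. Flag words conserved more often than others of equal length, using a chi-squared test with Bonferroni-corrected p below 0.001.
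3. Transfect six to nine unrelated twelve-base controls in triplicate. This step is essential, because a sequence can pass the screen and still alter splicing.
4. Calculate distal / (distal + proximal) and compare the controls with one another. Reclassify any that both contains a motif and shifts splicing as predicted, and report the change. Leave unexplained outliers on display.
5. Compare each segment with the average of the remaining controls by t test at p below 0.01. Judge its effect against the spread among control sequences, since replicates measure only precision.
6. Repeat the comparison with the most suppressive remaining control to identify the robust calls.

A segment that merely equals one suspect control remains unresolved until it has been tested against the panel.

The expected direction of bias rests on limited evidence, mostly from duplicated motifs in human cells. Position, flanking sequence and cell type can change it, so measure it in the myoblasts. Activity in a minigene does not establish a function in the native muscle gene.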